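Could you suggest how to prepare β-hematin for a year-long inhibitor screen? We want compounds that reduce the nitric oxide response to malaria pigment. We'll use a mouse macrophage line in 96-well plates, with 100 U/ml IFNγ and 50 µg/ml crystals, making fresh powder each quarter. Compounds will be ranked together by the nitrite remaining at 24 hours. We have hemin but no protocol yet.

Your ranking assumes that a weighed dose of an insoluble material means the same thing from batch to batch. But precipitation conditions set particle size, and size sets how much surface each microgram presents.

With hemozoin, hurried or unstirred preparation tends to yield aggregated nanocrystals. Probably because of their greater surface, they lift nitrite to about three times the IFNγ-only level, compared with about twice for parasite-sized crystals. A good inhibitor screened against a nanocrystalline batch could rank below a mediocre one from another quarter.

Make crystal size a specification. Dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH, stirring gently for 30 minutes. Keep stirring while adding propionic acid dropwise over 20 minutes to about pH 4, then leave it unstirred at 70°C for 18 hours. Give it three three-hour washes in 0.1 M sodium bicarbonate, alternating with water, then alternate methanol and water three times. Vacuum-dry over phosphorus pentoxide.

Accept each batch only if scanning electron microscopy shows uniform 0.8–1.0 µm crystals and the Cu Kα (031) and (131) diffraction peaks are about 0.3° wide, allowing for instrument broadening. Even then, natural pigment may be the stronger stimulus, so compare the two at equal heme doses in your cells before screening.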